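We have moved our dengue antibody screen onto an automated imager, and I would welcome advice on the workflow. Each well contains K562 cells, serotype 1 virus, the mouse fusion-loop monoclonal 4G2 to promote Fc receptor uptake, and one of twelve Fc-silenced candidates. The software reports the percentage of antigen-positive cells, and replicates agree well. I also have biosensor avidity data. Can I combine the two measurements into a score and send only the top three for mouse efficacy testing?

Replace 4G2 as your deciding enhancer before making that cut. Candidates seem to act partly by outcompeting the enhancing antibody, so your screen is likely to favor those binding at or beside the fusion loop. Others could look useless here and still protect against human serum. Mouse immune serum carries a similar risk. Adding avidity will not repair the score because, like neutralization, it is a poor guide across epitopes.

I would proceed as follows.

1. Request convalescent sera from several people who had a single infection with serotype 2, 3 or 4. Leave them unpooled so that donor differences remain visible.
2. Run a dilution series of each on your K562 cells and select the point of greatest infection.
3. Give virus 30–45 minutes with that serum dilution. Add candidates in a twofold series starting at 2,000 ng/mL, wait about as long again, and add cells.
4. Image at 48 hours, checking a subset by flow cytometry. Have the software divide each well's percentage positive by that of the same donor's serum-only wells. Flag candidates that at least roughly halve infection at 1,000 ng/mL, but discard none on this flag.
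5. Find a working mouse dose for each serum in a pilot, because one serum's dose will not tell you another's.
6. Transfer serum on day −1, challenge sublethally on day 0, and treat on day 1. Cover all twelve candidates with at least two donors, each with a protective benchmark and a nonbinding Fc-silenced control. Add a nonimmune human serum arm.
7. Accept the run if the benchmark and nonimmune animals survive and the enhanced nonbinding controls reach humane endpoints. Then choose your three from human-serum protection.

The halving threshold rests on few antibodies, so compare it with survival for each serum and adjust it. Human serum may also just be more forgiving, and success in these mice has not been shown to predict benefit in patients.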